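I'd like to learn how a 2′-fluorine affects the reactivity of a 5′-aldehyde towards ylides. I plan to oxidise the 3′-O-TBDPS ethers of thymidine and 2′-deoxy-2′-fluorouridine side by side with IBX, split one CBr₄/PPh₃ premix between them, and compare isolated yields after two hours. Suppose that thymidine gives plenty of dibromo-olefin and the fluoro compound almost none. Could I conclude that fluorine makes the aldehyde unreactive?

A bad batch of ylide would be the obvious objection, but the shared premix and a good thymidine yield would dispose of it.

The trouble is that you'd be reading yield as reactivity when the intermediate may have a second fate. Where a molecule carries its own potential reaction partner, a change of shape can divert it before the added reagent gets a chance. Diversion and sluggishness both give little product.

Here fluorine may bring the uracil close enough to capture the aldehyde. That remains conjecture, but the unprotected compound does give a polar product that won't go on with heat or time. You would be calling an aldehyde unreactive when it might already have reacted.

This fluorinated sugar olefinates respectably once N3 is benzoylated, giving 50–55% over the two steps, so make your comparison with protected bases. Treat each 5′-dimethoxytrityl ether with benzoyl chloride (1.5 equivalents) and diisopropylethylamine (1.8) in pyridine, then detritylate and oxidise. Thymidine doesn't need this, but it keeps the protection matched; its 5-methyl is a second difference, so use 2′-deoxyuridine in its place to isolate the fluorine's effect. Confirm by NMR that each aldehyde is present before adding ylide, and compare early conversion instead of final yield.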